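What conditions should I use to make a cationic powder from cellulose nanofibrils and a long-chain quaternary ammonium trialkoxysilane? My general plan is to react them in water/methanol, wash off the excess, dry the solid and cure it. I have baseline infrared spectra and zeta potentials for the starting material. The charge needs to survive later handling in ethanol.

The usual first attempt is pH 4, with more silane added if uptake disappoints. With your order of operations, that can leave practically nothing on the fibrils. Acid slows silanol condensation, so the reagent probably rinses away before heat can anchor it.

Change the pH to 8. Hydrolyze the silane in water at that pH for two hours, then add fibrils dispersed in methanol to reach roughly 2:1 water/methanol. Readjust the pH and stir for 24 hours at room temperature. Start with about 60 mmol of silane per gram of dry cellulose, as lower amounts remain untested. Wash with water, freeze-dry, and cure for one to three hours at 110–150 °C.

Then rinse a sample in ethanol and repeat your baseline measurements. You want a positive zeta potential and alkyl bands near 2850 and 1467 cm⁻¹. Support for this comes from just one fibril type and the dimethyloctadecyl trimethoxy reagent, so verify your own pairing. Check by electron microscopy too, because the better retention comes with some aggregates.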